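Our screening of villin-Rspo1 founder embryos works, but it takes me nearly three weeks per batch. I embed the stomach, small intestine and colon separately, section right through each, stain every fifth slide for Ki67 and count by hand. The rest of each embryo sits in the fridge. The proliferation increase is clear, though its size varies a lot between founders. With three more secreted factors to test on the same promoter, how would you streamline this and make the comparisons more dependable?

The biggest saving is to stop sectioning right through. The founder is your experimental unit, so a few good sections from each give nearly all the information. The variation probably reflects insertion site and mosaicism, so spend some of the saved time measuring transgene expression.

1. Collect at one fixed age, recording body weight and photographing each gut. Freeze a few millimetres from a defined position in the small intestine for RNA, and fix the rest for a standard time.

2. Genotype before embedding, then process all positives and two negative littermates per litter.

3. Put defined pieces of proximal and distal small intestine and colon in one block per embryo, aligned in agarose for cross sections. Add stomach to the same block, since even villin's weak activity there could matter with a growth factor.

4. Cut three levels about 100 µm apart, keeping spares. Stain them together, with an Rspo1 positive and a negative from your existing blocks in every run.

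5. Scan the slides and count blind in QuPath, checking it against a few of your hand counts. Score 500 to 1,000 epithelial cells per region. Record how far positive cells extend up the villus too, since Ki67 can be near saturation between villi. If it is, a one-hour EdU pulse to the dam should discriminate better.

6. Plot each founder's result, relative to its littermates, against expression by RT-qPCR. If the constructs share a transcribed UTR, one assay covers all four. Include DNase and no-RT controls, because transgene DNA will amplify too.

Aim for five or six expressing founders per factor, and call one negative only if well-expressing founders show nothing. Where expression and phenotype disagree, in situ on spare sections will reveal patchiness. The refrigerated bodies are useful for confirming genotype, but copy number predicts expression poorly.

At dissection, also look over the pancreas, liver and each lung lobe, and keep them fixed. A factor that maintains progenitors may prolong faint early promoter activity in related organs. That's only a possibility with villin, so section them for transgene in situ only if they differ from littermates or you need to claim gut specificity.

Before switching, reanalyse your Rspo1 counts using just three levels per founder. If the effect and ranking hold, you've validated the shortcut without cutting anything, and batches should take about a week.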